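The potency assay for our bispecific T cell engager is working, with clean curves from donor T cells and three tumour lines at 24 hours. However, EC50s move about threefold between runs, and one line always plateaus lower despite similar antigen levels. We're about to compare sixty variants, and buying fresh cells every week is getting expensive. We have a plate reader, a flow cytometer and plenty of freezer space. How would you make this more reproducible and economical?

I would freeze a large bank of T cells and report every variant's potency relative to a reference engager on the same plate. Donor differences are probably your main source of drift, and threefold is unsurprising.

- Isolate T cells from leukopaks, ideally from three donors, and freeze single-use vials at 10 to 20 million per mL in liquid nitrogen. Thaw and rest overnight, checking once against fresh cells.
- Bank targets at one passage and fix the ratio, for example 5:1 with 10,000 targets per well.
- Use luciferase-expressing targets for a cheap plate readout specific to tumour survival. Flow counting avoids making lines but is slower.
- Run eight to ten concentrations in duplicate, with single-use reference aliquots and no-engager and full-lysis controls.
- Screen all sixty with one donor and one line, then confirm the best ten across all donors and lines, adding cytokine release.

A Jurkat NFAT reporter is a good alternative for repeated screening, though it measures activation rather than killing.

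The lower plateau probably reflects that line's resistance to killing, which antigen level won't predict. Try 48 hours and 10:1, and compare CD69 across lines. Similar activation points to target resistance, while weaker activation suggests poor adhesion or inhibitory ligands. Weak integrin contact can also limit degranulation with CD69 intact. This varies between systems, so if you need the cause, compare ICAM-1 and conjugate formation across your lines. Keep that line as a stringent test, reporting maximum killing alongside EC50.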